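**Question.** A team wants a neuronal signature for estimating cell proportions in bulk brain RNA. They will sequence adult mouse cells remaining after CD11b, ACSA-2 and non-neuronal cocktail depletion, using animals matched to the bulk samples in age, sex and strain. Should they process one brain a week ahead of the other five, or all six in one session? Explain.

**Model answer.** A biological mismatch between reference and target is the familiar worry, but the animals are matched. The weakness is that the reference population is identified by exclusion. Anything that evades capture is then treated as the wanted material. Vascular or myelin transcripts could enter this signature, making tissue rich in them appear richer in neurons.

Processing one brain early is better, because it allows a check. The cocktail can achieve at least 90% purity, yet performance is inconsistent between laboratories, and endothelial cells or oligodendrocytes can remain. The team should measure Pecam1, Cldn5 and Olig2 against Tubb3. Residual endothelium calls for about 10 µL of CD31 MicroBeads with the anti-biotin beads, and residual oligodendrocytes for a trial of prior anti-O4 depletion, each followed by retesting. Since yields span roughly 24,000 to 450,000 cells or more, they should also quantify RNA and adopt low-input libraries throughout if it is scarce.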